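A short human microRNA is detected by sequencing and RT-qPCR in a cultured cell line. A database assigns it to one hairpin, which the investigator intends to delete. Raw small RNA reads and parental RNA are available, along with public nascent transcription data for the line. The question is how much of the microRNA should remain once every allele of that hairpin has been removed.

An assay for mature RNA counts molecules by sequence, whatever their origin. Its background-corrected signal is proportional to A + B, where A is mature output from the annotated locus and B is mature output from everywhere else. If deletion leaves B unchanged, the surviving fraction is f = B/(A + B). Expecting zero assumes that B is zero.

Annotation cannot guarantee that. Two strands of a G-base genome offer about 2G positions, each matching an L-base sequence with probability 1/4^L. Chance matches therefore number about 2G/4^L, which in humans is 0.4 at 17 nucleotides and 0.0004 at 22. Because older assemblies omit most ribosomal DNA (rDNA), its short products could be assigned elsewhere. Both miR-1275 and miR-4466, annotated on chromosome 6, also match transcribed rDNA. The procedure follows from this.

1. List possible contributors to B by searching a telomere-to-telomere assembly with the mature sequence. Hairpin flanks may belong to the wrong locus.
2. Recover their reads by realigning with multimappers retained and rDNA filters disabled. Quantify against one complete rDNA unit of about 45 kilobases, the annotated locus and housekeeping controls. That unit pools signal from many copies.
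3. Compare strand-specific PRO-cap starts and PRO-seq 3′ ends with the RNA's boundaries. Only reads extending beyond the shared sequence distinguish loci.
4. Inside the transcribed spacer, where ribosomal precursor swamps run-on signal, use NET-seq prepared with α-amanitin and rRNA depletion. Seek reproducible peaks about 50 nucleotides wide with predicted hairpins, and confirm boundaries in another cell type.
5. Measure f itself, which matters most. Transcription does not establish mature output, and copy number cannot either, since many repeats are silent. Using normalised linear quantities, calculate (clone − blank)/(parent − blank) for sequence-confirmed clones. The blank is a synthetic RNA pool lacking the target.

The evidence that rDNA supplies mature microRNAs is mixed, and f can be near zero despite active repeats. Determine it in the line being used.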